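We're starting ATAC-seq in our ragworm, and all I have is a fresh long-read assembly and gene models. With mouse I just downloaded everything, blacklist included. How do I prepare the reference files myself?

You can build everything from those two files except the empirical part of the blacklist, which needs reads. You'll want an aligner index, chromosome sizes, a mitochondrial sequence, a TSS file, an effective genome size and an exclusion BED.

Settle the assembly first. Remove contaminants and purge duplicate haplotypes, which otherwise turn good peaks into multimappers. Find the mitochondrial contig by BLAST, or assemble it from your reads, and include exactly one copy, since mitochondrial reads can dominate ATAC libraries. Then run samtools faidx and bowtie2-build, taking chromosome sizes from the first two columns of the .fai.

Extract strand-aware TSS positions from the gene models, favouring those with transcript-supported 5' UTRs. Models that begin at the start codon flatten TSS enrichment, so don't hold yourself to mouse thresholds. The same GFF will make a TxDb for ChIPseeker.

Compute mappability with GenMap at your read length, and use the number of uniquely mappable bases for MACS3's -g. Annotate repeats with RepeatModeler2 and RepeatMasker, but align to the unmasked or soft-masked genome and don't blacklist repeats wholesale, because transposons can carry real regulatory elements.

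For the blacklist, begin with nuclear mitochondrial insertions found by BLAST, rDNA from barrnap, and large satellite arrays from TRF. RepeatMasker can miss these arrays, so run TRF separately on a copy with interspersed repeats hard-masked and merge overlapping hits. Then map genomic short reads, run mosdepth in 1 kb windows, and add those above roughly five times the median depth, checking the cutoff against the histogram. The best source is purified ragworm DNA tagmented with Tn5 and sequenced to about 10x alongside your first samples, as it also reveals insertion bias. Until then, your long reads will expose the worst collapses. Don't define exclusions from ATAC depth alone, or you'll lose your best promoters.

On the pilot, align with --very-sensitive -X 2000 and remove duplicates, mitochondrial reads and those below MAPQ 30. If that loses a lot, try MAPQ 10, since polymorphism lowers scores. Look over the top fifty peaks in IGV before freezing the files.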